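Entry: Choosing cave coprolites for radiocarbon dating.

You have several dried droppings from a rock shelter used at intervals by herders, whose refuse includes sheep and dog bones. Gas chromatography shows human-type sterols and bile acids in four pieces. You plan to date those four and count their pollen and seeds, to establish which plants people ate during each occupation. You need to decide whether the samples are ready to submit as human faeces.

Faecal lipid profiles arise from what an animal eats, what its liver secretes and how its gut bacteria alter both. They identify the producer only indirectly, and droppings with human-type lipids can be rich in dog DNA. Shared food or dogs eating human faeces might explain this, but neither the cause nor the frequency is established. Your plant list could therefore describe a herding dog's meals.

Check all four pieces before labelling them.

1. Extract DNA from about 0.25 g of each interior and shotgun sequence roughly 2–4 million reads.
2. Deduplicate reads of at least 24 bases and assign them by lowest common ancestor against a broad database including human, dog and livestock.
3. Report dog reads (D), human reads (H) and D/(D+H). There is no validated cutoff, so compare with blanks, shelter sediment and securely attributed coprolites.
4. Look for short fragments and terminal C-to-T damage, and consider eaten dog meat or contamination.

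Accept pieces whose lipids and authenticated DNA agree. Exclude dog-dominated pieces from the human plant list as possibly canine. If sequencing fails, record the producer as unconfirmed.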